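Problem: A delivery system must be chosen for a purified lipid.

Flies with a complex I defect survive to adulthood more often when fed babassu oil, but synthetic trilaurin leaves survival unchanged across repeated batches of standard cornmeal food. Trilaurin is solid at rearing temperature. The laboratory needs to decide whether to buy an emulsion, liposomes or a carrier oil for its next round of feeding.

The usual response is to blame absorption and reformulate, but a high melting point does not establish failed delivery. Standard food often contains nipagin (Tegosept), which can harm mitochondria. Added to mild toxicity from a synthetic lipid, it may hide the whole benefit while the natural oil still rescues.

Action: Postpone the purchase and check the food.

1. List the additives in everything the larvae eat or touch.
2. If nipagin is present, cook fresh batches with and without it. Track microbial growth.
3. On each, test trilaurin, babassu oil and no supplement, preserving dose and delivery. Begin with at least five vials of 25 first instars per condition.
4. Repeat with healthy flies, where even slight losses suggest adverse effects.
5. Find trilaurin's survival gain over each food's own control. Subtract the gain with nipagin from the gain without it, and estimate uncertainty across vials.

Decision: If trilaurin rescues without nipagin, the existing delivery works on that food. If it still fails, examine uptake, purity, dose and combinations. Only one fly mutant supports this masking effect, but checking is cheap.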